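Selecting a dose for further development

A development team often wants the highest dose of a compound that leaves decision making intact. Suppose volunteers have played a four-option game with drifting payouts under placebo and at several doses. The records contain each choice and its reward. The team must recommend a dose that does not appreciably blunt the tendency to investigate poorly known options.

Such records arise from a mixture of reward seeking, information seeking and plain repetition. Repetition draws people toward options used over the last several trials, whereas information seeking draws them away. A dose that suppresses both can look harmless if the model allows repetition of only the latest choice.

Dose selection should therefore rest on a model of the full choice history:

P(i) ∝ exp[β(μ_i + φU_i + ρH_i)].

Here μ is the Kalman estimate of reward. The trace H starts each session at zero and is updated for all options after each choice as H_i ← (1 − α)H_i + α·1[i chosen]. The bonus U counts distinct competitors selected since option i was last used, with untried options scoring three. This count is a provisional choice that can fit at least as well as Kalman uncertainty.

Estimate hierarchical dose effects on inverse temperature β, exploration φ, repetition strength ρ and logit α. The last two let a dose alter both how strongly and how long past choices matter.

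Judge each dose by the interval for its shift in φ, after checking parameter recovery. An interval containing both zero and an important decline does not establish that exploration is spared.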